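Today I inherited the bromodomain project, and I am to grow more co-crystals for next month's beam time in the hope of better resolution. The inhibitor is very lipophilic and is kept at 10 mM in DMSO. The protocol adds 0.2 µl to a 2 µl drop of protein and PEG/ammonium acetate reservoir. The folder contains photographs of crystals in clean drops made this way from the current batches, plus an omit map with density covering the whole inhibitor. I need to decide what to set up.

Does the solvent need changing? It would be my first suspect if the compound fell out on dilution and left heavy precipitate with no crystals. Lipophilic inhibitors can do that even from a clear DMSO stock, and then I would consider a Cremophor EL, ethanol and PEG 400 vehicle.

But what counts is behavior in the drop, and I already have that information. These same materials give clean drops and crystals, and the omit map shows bound inhibitor. I am keeping DMSO. A new vehicle could disturb growth, and micelles might reduce the free ligand.

I will mix 1 µl protein with 1 µl reservoir, add 0.2 µl stock and equilibrate as before. That starts the inhibitor at 10 × 0.2/2.2, or about 0.9 mM. I will set plenty of replicates so that I can pick good crystals, along with the usual controls lacking protein or ligand. When the new data arrive, I will calculate a fresh omit map before calling the structure a complex.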